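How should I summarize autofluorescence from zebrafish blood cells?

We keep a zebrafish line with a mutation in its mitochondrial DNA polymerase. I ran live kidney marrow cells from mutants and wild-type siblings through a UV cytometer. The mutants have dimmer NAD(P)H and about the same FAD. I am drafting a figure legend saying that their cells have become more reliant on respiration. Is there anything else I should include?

Challenge both genotypes with oligomycin before you write that legend. Take a baseline, add the drug (titrate near 10 µM), and keep reading until NAD(P)H stabilizes. A clear increase indicates respiring cells. Little change in the mutants, alongside a good sibling response, suggests defective respiration.

Your numbers give a higher FAD/(NAD(P)H+FAD), which looks like active respiration because short-term inhibitors lower that ratio. Inherited defects can behave differently. When mouse B cells cannot replicate mitochondrial DNA properly, they can miss nearly all the NAD(P)H gain of activation, so their ratio is higher although they consume less oxygen.

Compare matching marrow populations, including resting and stimulated cells where possible. Glucose can alter the gap, so give aliquots 45–60 minutes in glucose-free or glucose-containing medium and hold one temperature suitable for fish cells. Show both median signals with the ratio. Following oligomycin with about 5 µM FCCP should reverse the siblings' rise.

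Support for the reversal is thin and varies across labs, and fish may differ. Measure oxygen consumption in your own cells to decide what the legend says.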